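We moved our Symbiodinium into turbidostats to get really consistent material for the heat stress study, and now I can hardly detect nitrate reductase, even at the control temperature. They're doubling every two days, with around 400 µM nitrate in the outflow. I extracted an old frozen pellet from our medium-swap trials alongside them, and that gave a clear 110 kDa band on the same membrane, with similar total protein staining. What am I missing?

My best bet is that the cells really do contain little nitrate reductase. Symbiodinium growing steadily on plentiful nitrate can give a faint band or none, possibly because a small enzyme pool is enough for growth. The protein accumulates strongly when nitrogen-starved cells meet nitrate again, which your turbidostat prevents. Your old pellet shows that the extraction and blot work, but the medium swap may have caught that induction.

I'd consider these causes, in order:

1. Steady-state expression is near your detection limit. Load 40 to 50 µg, use a more sensitive substrate, and run a dilution series of the old extract to see how small a fraction you can detect.

2. They're using another nitrogen source. Ammonium can suppress the enzyme despite abundant nitrate, so check the recipe and measure nitrate and ammonium in both feed and outflow. A fall from the 880 µM nitrate in f/2 or L1 to 400 µM suggests substantial assimilation. If the feed is also near 400 µM, look for ammonium or organic nitrogen and remake it with nitrate alone.

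3. You're missing the protein at harvest. Its abundance can follow the light cycle and fall in a dark collection bottle. Sample directly from the vessel three to four hours after lights-on, spin briefly, and snap-freeze.

The nutrient measurements are the quickest check, but the most informative experiment is to starve and refeed some turbidostat cells. Freeze a starting sample, hold some cells without nitrogen for four days, then add 500 µM nitrate in the light, with no ammonium, and collect at 0, 3, 6 and 24 hours. The timing may need adjusting for your strain. A band that appears within hours, together with nitrate drawdown in the turbidostat, supports low steady-state expression.

In that case, keep the turbidostats, but don't rely on this faint baseline to show a decrease under heat. Either apply the same induction to aliquots from each temperature, which measures their capacity to make the enzyme, or use 15N-nitrate incorporation to measure ongoing assimilation. Save the remaining old extract in single-use aliquots as a reference for every blot.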